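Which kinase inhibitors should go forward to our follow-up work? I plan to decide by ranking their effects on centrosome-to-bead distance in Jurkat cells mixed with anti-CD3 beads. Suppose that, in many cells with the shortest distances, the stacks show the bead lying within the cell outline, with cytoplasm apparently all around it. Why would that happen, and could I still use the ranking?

Jurkat cells can engulf anti-CD3 beads, so those beads may really be inside. Deep wrapping at a true synapse could look similar, though, and efficient Jurkat uptake has only been noted in passing. Uptake depends on the coating and may vary with timing, but your images wouldn't establish its mechanism.

To distinguish the possibilities, stain fixed, unpermeabilized samples with a fluorescent secondary against the bead antibody. Free beads should light up, whereas enclosed ones won't. Add an actin stain and sort 50–100 contacts per treatment into external, deeply wrapped and enclosed groups.

I wouldn't trust the ranking. An inhibitor might shift distances by changing uptake, polarization or both, and the size of any bias isn't established. Dropping that many cells could also leave a skewed sample.

Repeat the comparison with anti-CD3 presented on flat glass, which cannot be internalized. Score all cells in random fields, at least 70 per treatment, for a centrosome that is centered and at the glass in both side views. Choose your inhibitors from those scores.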